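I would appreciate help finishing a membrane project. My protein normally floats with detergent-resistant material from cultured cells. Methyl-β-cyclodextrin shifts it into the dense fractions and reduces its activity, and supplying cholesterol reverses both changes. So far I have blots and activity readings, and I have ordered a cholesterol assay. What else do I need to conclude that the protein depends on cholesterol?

Above all, you need phosphatidylcholine and sphingolipid measurements. Cyclodextrin can take up both, sometimes while total membrane cholesterol barely moves. Loading cholesterol might then restore order to a membrane that had lost something else, so your rescue cannot tell you what was extracted. Published results are inconsistent, and similar treatments often do remove plenty of cholesterol. Check which applies to your system.

Plan at least three independent experiments, with parallel dishes for lipids and gradients. Include vehicle, cyclodextrin, cholesterol add-back, and recovery in plain medium for the same time as the add-back.

For the lipid dishes, wash and homogenize the cells without detergent, discard the nuclei, and collect membranes for an hour at 100,000 × g. Determine protein and cholesterol. Blot for total target and flotillin to see whether either has been lost outright.

Next, extract every sample with chloroform and methanol and quantify phosphatidylcholine and sphingolipids. Mass spectrometry works, as does thin-layer chromatography with standards and densitometry in the linear range. Use amounts per milligram of protein, since percentages inflate whichever lipids remain. For each class, fractional loss is 1 − treated/vehicle.

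Go ahead with the gradients even if cholesterol has not dropped, rather than automatically increasing the dose. Score your protein and flotillin as buoyant signal divided by the sum over all fractions.

Cholesterol loss is a supported cause if nothing else falls and add-back brings both cholesterol and the phenotype to baseline. If other classes fall, or you cannot measure them, say only that the effect is sensitive to cyclodextrin and reversed by cholesterol loading. Watch for add-back that overshoots or leaves other lipids depleted, as either may signal compensation.

Finally, lower cholesterol another way, such as by inhibiting synthesis, and look for matching displacement. Even that will not prove that the displacement causes the reduced activity.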